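Antibody depletion is meant to tell us whether T cells help an animal survive infection. In some mice, losing either the CD4 or the CD8 subset reduces survival, while losing both barely changes it. Nobody knows why, though the remaining subset may do damage unchecked. So having part of a system can be worse than having none.

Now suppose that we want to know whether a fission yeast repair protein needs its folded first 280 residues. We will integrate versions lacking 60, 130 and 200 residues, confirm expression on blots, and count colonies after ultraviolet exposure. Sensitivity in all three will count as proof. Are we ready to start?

Notice that we only ever take away part, and whatever is left may cause trouble. Our three strains correspond to the single depletions, and nothing corresponds to the double. The resemblance is purely one of logic, but it warns us that a stump of the fold could cripple an otherwise capable protein, and we would wrongly declare the region necessary.

So, not yet. Truncated proteins can regain function when the whole region goes, and normal bands don't exclude that. Whether ours will is something to check. Add cuts near 280, 290 and 305. Compare survival with wild-type and null strains at doses that reveal partial resistance, and confirm any recovery in independent integrants.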